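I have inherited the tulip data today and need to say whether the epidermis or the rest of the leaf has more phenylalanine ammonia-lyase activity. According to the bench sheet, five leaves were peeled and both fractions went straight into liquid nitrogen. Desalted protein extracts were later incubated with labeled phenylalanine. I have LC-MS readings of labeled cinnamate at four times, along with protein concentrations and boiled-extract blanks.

I should calculate each extract's initial rate and divide it by the protein in the assay. That means correcting for the boiled blank, converting peaks to amounts and fitting the linear part of cinnamate against time.

Does it matter that the tissues were separated before they met the label? It would if living peels had sat in medium. Lupin epidermis treated that way loses nearly all its alkaloids within hours, and a real producer can look idle. For that kind of experiment, I would feed a whole leaf through its cut base and peel at harvest.

But these fractions were frozen at once. They spent no time in medium as living tissue, and the cinnamate formed in the same reaction mixture that was sampled. I have no reason to redesign anything.

I will pair the fractions by leaf and report the five activity ratios with their geometric mean and confidence interval. I will call the result extractable activity per milligram of protein, which answers the question I was given.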